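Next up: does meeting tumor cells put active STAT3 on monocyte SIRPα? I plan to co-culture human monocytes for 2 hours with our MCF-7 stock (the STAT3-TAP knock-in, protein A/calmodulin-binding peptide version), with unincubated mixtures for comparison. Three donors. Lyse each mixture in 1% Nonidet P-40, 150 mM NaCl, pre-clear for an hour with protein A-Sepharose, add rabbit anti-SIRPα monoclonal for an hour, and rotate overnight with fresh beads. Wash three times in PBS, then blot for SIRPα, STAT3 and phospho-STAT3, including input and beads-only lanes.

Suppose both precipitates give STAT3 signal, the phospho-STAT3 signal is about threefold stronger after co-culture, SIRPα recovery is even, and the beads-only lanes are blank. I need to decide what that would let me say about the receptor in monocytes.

The lysate contains STAT3 from both cell types, so could the MCF-7 protein come down without SIRPα? It would need its own route to the beads, and it has one: the protein A tag binds rabbit IgG tightly. The anti-SIRPα antibody can therefore bridge STAT3-TAP to the beads. Pre-clearing with protein A-Sepharose won't remove it, and the beads-only lanes would be blank because they lack antibody.

The threefold rise could simply reflect more phosphorylation of tumor STAT3 during co-culture, with SIRPα recovery unchanged. The tag can also bind the blotting antibodies, so even the phospho signal needs care.

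STAT3-TAP should run roughly 20 kDa above native STAT3, so I can check against the inputs, although native STAT3 could also ride along as its dimer partner. The better experiment uses untagged MCF-7, a rabbit isotype control, and monocytes separated before lysis.

As designed, this result would not let me say that active STAT3 associates with monocyte SIRPα. Direct capture of tagged tumor STAT3 could produce the whole pattern.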